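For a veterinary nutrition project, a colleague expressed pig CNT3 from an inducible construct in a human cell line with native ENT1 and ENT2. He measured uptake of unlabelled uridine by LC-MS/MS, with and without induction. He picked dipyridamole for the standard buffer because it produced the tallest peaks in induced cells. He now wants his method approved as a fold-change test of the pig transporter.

Choose the inhibitor by the induced/uninduced ratio before approving this method. Tall peaks can mislead, because dipyridamole can raise the uridine control proportionally more than the induced signal, possibly by trapping the cells' own uridine. Evidence across cell systems is thin, so he should compare no inhibitor, 50 nM nitrobenzylthioinosine (NBMPR) and 5 µM dipyridamole in his cells. Each needs substrate-free blanks, inspected for a rise but left unsubtracted. He should keep the widest ratio, probably with NBMPR, and compare afresh whenever he changes substrate.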